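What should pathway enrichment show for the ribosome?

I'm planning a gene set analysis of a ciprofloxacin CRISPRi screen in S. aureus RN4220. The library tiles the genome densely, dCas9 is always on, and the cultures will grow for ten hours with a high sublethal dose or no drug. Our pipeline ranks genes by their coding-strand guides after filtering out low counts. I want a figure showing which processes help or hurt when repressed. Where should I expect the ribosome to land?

Best answer: It may be missing or look unremarkable, because your filter will remove much of it before the enrichment test runs. In this system, many coding-strand guides against ribosomal genes vanish with or without drug. Template-strand guides repress mildly and persist, and for many ribosomal genes they raise relative fitness under several bactericidal antibiotics. Your figure could miss such a shift, though its direction depends on the gene and drug.

Fix the input first. Compare initial, untreated and treated counts by strand, and find essential genes whose coding-strand guides have under 10 reads at both endpoints. For those genes, calculate depth-normalized log2(treated/untreated) from template-strand guides and compare it with an intergenic null. Keep coding-strand scores elsewhere. Test gene sets separately for the two kinds of score, treating flat template-strand results as inconclusive.

Slow growers can look enriched if the treated pool doubles less. Before your caption says "protective," count colonies from one or two guide strains and a non-targeting control, with and without ciprofloxacin. Give the template-strand results their own labeled panel.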